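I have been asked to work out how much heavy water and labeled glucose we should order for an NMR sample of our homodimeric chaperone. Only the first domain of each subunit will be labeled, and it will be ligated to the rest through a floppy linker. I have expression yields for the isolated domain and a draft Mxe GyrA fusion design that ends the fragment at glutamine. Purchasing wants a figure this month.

My order depends on finished protein per liter, which is expression multiplied by the fractions surviving to harvest, thiolyzing and ligating. The yields I have say nothing about those three fractions.

Glutamine looks safe in cleavage tables, but I could lose almost half the label to hydrolysis inside the cells, and the surviving thioester might ligate badly. I will therefore end the fragment at a linker glycine and keep glutamine as my backup. Glycine ranks poorly, yet I expect about nine tenths to arrive intact. Not every lab finds it better, so I need my own numbers.

I will express both unlabeled for six hours at 25 °C and estimate losses from mass-corrected intein and fusion bands on a thiol-free gel. Then I will cleave on chitin with 200 mM MESNA, pH 7.4, for at least 12 hours at room temperature, check the beads, and ligate near 1 mM.

Both subunits must ligate, so I must square that efficiency: one half would give one quarter. Only then can I calculate liters and place the order.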